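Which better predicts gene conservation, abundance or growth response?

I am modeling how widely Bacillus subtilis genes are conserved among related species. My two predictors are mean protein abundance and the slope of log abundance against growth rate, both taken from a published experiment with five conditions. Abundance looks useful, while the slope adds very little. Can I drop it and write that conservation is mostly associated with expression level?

That conclusion could mistake the better-measured predictor for the more important one. Five conditions can give a decent mean but a poor slope, often with the wrong sign. Noise in a predictor shrinks its coefficient, so your comparison favors abundance from the outset.

Improve the slopes first. Find all wild-type, steady-state datasets in which the fastest culture grows at least twice as fast as the slowest, ideally totaling dozens of conditions. Put them on common gene identifiers and copy fractions. Fit ln(fraction) against growth rate inside each dataset, since merging tables lets laboratory offsets leak in. For genes present in most datasets, use Σ(k/SE²)/Σ(1/SE²), where k is a slope and SE its standard error. Watch for small studies with implausibly large weights.

Next, sample conditions randomly, around 100 times at each of several sizes, rebuilding both predictors and refitting your model. Plot both standardized coefficients against size. If abundance plateaus while the slope's contribution keeps growing, you are probably still undervaluing growth response. If both plateau and abundance still wins, your claim is much safer for responses averaged over environments.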